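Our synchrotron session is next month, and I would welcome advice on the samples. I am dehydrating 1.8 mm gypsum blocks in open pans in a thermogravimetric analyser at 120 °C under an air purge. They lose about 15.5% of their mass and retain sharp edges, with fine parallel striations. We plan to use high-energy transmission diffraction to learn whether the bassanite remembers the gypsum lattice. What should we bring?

Add gypsum that was ground to micrometre size before dehydration, and examine it by electron diffraction ahead of your visit. Blocks like yours are likely to become essentially random inside, however regular their striations. Released water seems to collect internally, beyond the reach of a purge, so gypsum dissolves and bassanite grows afresh. Transmission data alone could then persuade you that inheritance never occurs.

First, sieve freshly ground gypsum to below 35 µm, spread it thinly in an open pan, and run it for an hour at 130 °C. Leave the lid off, as confined vapour may alter the outcome. Calculate conversion by dividing the percentage mass drop by 15.7. If the drop nears 20.9%, you have soluble anhydrite, which room air soon turns back into bassanite. Store and transport everything under dry nitrogen.

Next, suspend the grains in absolute ethanol and dry them onto carbon-coated grids. Capture patterns quickly from several places in several grains, aiming to stay under about 3,000 electrons/Å². You are looking for porous remnants of single crystals that give one bassanite lattice. If weak h0l reflections with odd l disappear, the beam has made insoluble anhydrite. Index fresh rings before interpreting them, since CaO can also form.

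At the beamline, record the blocks on an area detector every 5° through a whole turn and construct pole figures. Bring slices cut to different thicknesses before heating, too. The crossover size has not been established, and comparing TEM grains with X-ray blocks changes both size and technique.

To probe the cause, stop one block after 30 minutes at 100 °C and look through it with a light microscope. Internal pockets and criss-crossing fibres would favour growth from solution.

Finally, index the parents if you want an exact relationship, and name the setting. The product's c-axis should follow gypsum [101] in I2/a or I2/c, equivalent to [100] in C2/c.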